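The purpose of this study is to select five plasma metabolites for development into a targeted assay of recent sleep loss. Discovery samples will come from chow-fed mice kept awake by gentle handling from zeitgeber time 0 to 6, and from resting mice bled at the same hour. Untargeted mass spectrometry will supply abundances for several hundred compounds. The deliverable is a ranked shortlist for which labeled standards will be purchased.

Ranking on the two-group difference alone could yield an assay for feeding or fasting. This protocol can leave mice some 5% lighter with little added eating, yet findings vary by laboratory, and consumption can more than double.

A pilot will therefore determine the comparisons. Spillage-corrected intake over the window and weight at its close will be recorded on days −4, −1 and 0, then compared with each animal's baseline mean and with resting mice.

If neither changes, free feeding will stand. If intake increases, deprived mice will receive only the control ration, and weight will be reassessed. If weight declines, we will add an undisturbed arm fasted to an equal loss, with sleep recorded to detect hunger-driven waking. This arm is a first attempt at separation rather than a validated control, and how much of the lost weight represents energy is unsettled. All plasma will be drawn before rebound feeding.

Compounds whose response is reproduced by fasting will be excluded as potentially metabolic. The remainder, which may include responses to handling stress, will be ranked by standardized effect size, and the top five will advance as candidates.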